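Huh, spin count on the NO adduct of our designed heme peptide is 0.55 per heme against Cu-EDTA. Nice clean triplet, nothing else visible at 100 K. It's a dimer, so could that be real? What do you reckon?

It could be real, but my first bet is that some heme is EPR silent or the count is off. A clean triplet suggests magnetically isolated five-coordinate ferrous nitrosyl. Two close nitrosyl hemes would usually broaden or split it, although a strongly coupled, silent subpopulation is possible.

I would check in this order:

- Incomplete conversion is likeliest. Ferric nitrosyl and unligated ferrous heme are silent, and ferric heme is easily missed at 100 K. Look for a mixture in the anaerobic optical spectrum, then add fresh dithionite and NO and recount. If you used nitrite with only a few equivalents of reductant, the adduct may be losing NO once the reductant runs out. To test this, add about 30 equivalents of DEA NONOate after reduction to drive rebinding, keep the sample capped near pH 7, and freeze when the spectrum plateaus.
- The count could be biased. Run a power series on both samples, match tubes and solvent, and integrate widely enough to include the broad low-field features. Check the concentration by pyridine hemochrome, since confusing heme with dimer gives a suspiciously similar factor of two.
- The dimer may bind only one NO, or the hemes may couple. Half occupancy should leave a mixed optical spectrum despite excess NO, whereas coupling should look fully nitrosylated.

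Nitrosyl myoglobin made alongside is a good control and should count near one. If it does and yours stays at 0.55, go to about 10 K to look for ferric and half-field signals. Then try loading heme into excess peptide, which should raise the count if coupling is responsible, provided heme binding isn't strongly cooperative.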